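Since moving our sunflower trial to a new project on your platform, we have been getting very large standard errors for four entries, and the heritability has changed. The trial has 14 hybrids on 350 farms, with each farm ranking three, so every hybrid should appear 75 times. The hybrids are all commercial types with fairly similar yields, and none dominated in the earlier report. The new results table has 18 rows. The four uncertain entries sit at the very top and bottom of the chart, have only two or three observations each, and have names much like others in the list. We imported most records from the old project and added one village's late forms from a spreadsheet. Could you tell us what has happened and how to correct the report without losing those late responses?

Almost certainly, four hybrid names were spelled differently in the late spreadsheet and imported as new entries, giving 18 rows instead of 14. With only two or three observations each, they get extreme scores and large standard errors, which also distorts heritability.

Export a backup, then compare those names with the original list, checking spaces, capitals and hyphens. Confirm each match against the village's forms or packet allocation. Correct the names in the existing records, or remove that batch and reimport it corrected, so every late response counts once.

Rerun the analysis and check for 14 rows, 350 farms and 75 observations per hybrid. The extreme estimates should disappear, and heritability should return close to its earlier value. If the counts are still off, look for duplicated or missing farm IDs.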